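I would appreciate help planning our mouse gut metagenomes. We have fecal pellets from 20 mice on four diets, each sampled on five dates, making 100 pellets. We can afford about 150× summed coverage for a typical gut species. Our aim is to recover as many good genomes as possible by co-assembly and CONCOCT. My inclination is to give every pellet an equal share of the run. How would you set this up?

Reads land on contigs at random, in proportion to length, abundance and sequencing effort. At your proposed 1.5× per pellet, a short contig from a rarer species will often receive no reads, or just one or two. CONCOCT adds pseudocounts and takes logs, making those accidents resemble biological differences. I suggest this plan:

1. Select about 16 pellets across contrasting diets and dates, giving roughly 9× each. Accept that some transient species may be missed.
2. Co-assemble, then calculate coverage pellet by pellet. In mouse gut material, separate profiles can give roughly a third more high-quality bins than one pooled profile.
3. If you need the full time course, retain all 100 and replace CONCOCT with a multinomial mixture such as MetaGen. Feed it untransformed counts for contigs above 1 kb. It models the sampling directly and gains from extra pellets.
4. Judge the bins by single-copy genes and agreement with references.

The trade-off has not appeared consistently across labs. Before preparing libraries, distribute 150× of simulated gut reads over 5, 10, 20, 40 and 100 samples, and let precision, recall and adjusted Rand index settle the number.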